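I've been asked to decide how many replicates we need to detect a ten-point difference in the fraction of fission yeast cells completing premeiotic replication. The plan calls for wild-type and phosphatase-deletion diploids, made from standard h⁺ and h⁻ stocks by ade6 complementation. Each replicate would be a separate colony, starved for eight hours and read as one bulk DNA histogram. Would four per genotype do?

A power calculation assumes that I'm sampling the quantity I care about. If each culture hides an unmeasured share of cells that cannot take part, replication shrinks the error bars while leaving any bias intact.

Selecting Ade⁺ colonies doesn't ensure that each cell expresses both mating types. Some express one and should stay at 2C; others mate and boost the higher peaks. Continued mat1 switching probably explains this. I have no reliable figure for either group, so unequal mixtures might supply the entire ten points.

So the strains come before the number. I'll put the deletion into mat1-P and mat1-M parents that both carry nonswitching H1Δ17, with natMX linked to one allele and hphMX to the other. I'll select on both antibiotics, pilot fresh colonies of each genotype, and calculate the replicate count from the variation among those.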